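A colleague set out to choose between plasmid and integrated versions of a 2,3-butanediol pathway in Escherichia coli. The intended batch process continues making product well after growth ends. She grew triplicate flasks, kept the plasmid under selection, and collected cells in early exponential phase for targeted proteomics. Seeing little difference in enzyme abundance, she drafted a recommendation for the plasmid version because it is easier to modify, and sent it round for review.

Her measurements show that the strains start out alike, but the recommendation assumes that they stay alike. Much of the product forms later, when plasmid expression may have declined despite the antibiotic and chromosomal expression may have held or increased. Sampling early for the sake of tidy replicates can remove the very difference she needs to see.

The main revision is to harvest as each strain reaches stationary phase. She should locate that point with a pilot following density, pH and product, then collect triplicates before density declines. The pH regime should match, as should antibiotic exposure if both strains are resistant.

If she can pay for a second time point, it should be an early exponential sample from the same flasks. Dividing the late enzyme level by the early one will separate fading expression from expression that was always weak. Low levels call for a check for plasmid loss or deletions.

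This concern rests on sparse evidence from clostridia and may not carry over to E. coli. She should therefore measure final butanediol titers and follow them if the rankings conflict.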